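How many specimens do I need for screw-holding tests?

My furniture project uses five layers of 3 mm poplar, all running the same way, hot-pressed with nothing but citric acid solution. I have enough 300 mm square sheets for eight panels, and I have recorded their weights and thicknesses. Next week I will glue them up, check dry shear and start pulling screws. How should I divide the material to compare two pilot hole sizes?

Test both hole sizes in every panel and treat the panels as your replicates. The scatter in those paired differences will show how precise eight can be. Settle the glue-up first, though, because screws in separating plies tell you little about pilot holes.

If you were going to spread solution on both sides of each joint, expect a risk of serious delamination. Put it on one side and leave the opposing wood untreated.

Your sheets are 0.09 m², so 134 g/m² of 50% solution comes to about 12.1 g. Spray that onto one face of four sheets, mark them and dry at 60 °C for six hours. Lay them coated side up under an uncoated fifth. With platens at 180 °C, hold 1.5, 3.0, 1.5 and 0.5 MPa for 5, 10, 2.5 and 2.5 minutes respectively. Drill only once edges look closed and dry shear reaches 1 N/mm².

The warning rests on qualitative evidence, and excess acid could be the real culprit. Spare veneer would let you compare full/bare, half/half and full/full doses in identically processed replicates.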